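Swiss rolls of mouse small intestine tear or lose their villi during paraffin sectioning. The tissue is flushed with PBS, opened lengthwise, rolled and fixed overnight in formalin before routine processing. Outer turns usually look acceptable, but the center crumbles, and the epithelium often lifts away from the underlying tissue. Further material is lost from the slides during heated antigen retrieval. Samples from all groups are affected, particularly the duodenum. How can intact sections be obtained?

The likeliest cause is slow fixation of the center, allowing autolysis, which is fastest in the duodenum.

1. Dissect the duodenum first and flush immediately with cold formalin. Roll loosely and fix for 24 to 48 hours in 20 volumes, rocking. If lifting persists, fix flat overnight before rolling.
2. A soft or greasy center indicates poor processing. Use shorter segments, fresh reagents and three hour-long wax changes under vacuum.
3. Hard, chattering tissue is overdried. Soak the faced block on wet ice for 15 minutes and cut at 5 µm with a fresh blade.
4. Use charged slides, dry overnight and bake for an hour at 60°C. Retrieve in pH 6 citrate at 95°C for 20 minutes without boiling, or overnight at 60°C if sections still detach.

Trial this on one spare mouse first.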